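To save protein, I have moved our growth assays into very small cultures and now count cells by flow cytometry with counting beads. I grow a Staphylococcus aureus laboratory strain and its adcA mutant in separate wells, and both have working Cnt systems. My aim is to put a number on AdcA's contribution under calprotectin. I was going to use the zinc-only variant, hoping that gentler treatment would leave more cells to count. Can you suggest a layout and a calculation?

A mutant's growth under calprotectin reflects the metals left free as well as the zinc removed. With your variant, manganese and ferrous iron stay available and probably hamper the Cnt metallophore route, on which an adcA mutant depends. Your cytometer could therefore record a real defect that native protein would never cause.

Use wild-type calprotectin, and lower its dose when you need more cells. Lay out replicate wells of both strains, from zero protein up to strong inhibition of the parent. Hold the background metals constant and do not add surplus manganese.

Disperse clumps, subtract background events and convert to cells per ml. For each strain, R is the count with protein divided by the count without. AdcA's contribution at each dose is 1 − R(mutant)/R(parent). If that is near zero, add cnt and double mutants to look for overlap.

With spare protein, run the two single-site variants at matching concentrations and analyze each as its own environment. A defect peculiar to the zinc-only wells suggests interference by freed metals. How widely this occurs is still uncertain.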